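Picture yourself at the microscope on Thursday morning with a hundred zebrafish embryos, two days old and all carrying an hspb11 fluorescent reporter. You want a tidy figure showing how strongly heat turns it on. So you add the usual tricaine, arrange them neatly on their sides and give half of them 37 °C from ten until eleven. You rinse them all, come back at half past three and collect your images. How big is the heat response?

Those images can't tell you, and the two groups will probably look alike. We hear "heat shock gene" and assume that temperature is the switch. But this reporter appears to sense hard-working muscle. Warm embryos move more, and you stopped them moving for the very hour that counted. Rinsing afterward was too late.

So leave them awake in the heat, and anesthetize them only when you photograph them. If you need to keep track of them, use little wells in which they can still wriggle.

Take a fresh hundred and make four sets of twenty-five: warm and awake, unheated and awake, warm with tricaine, and unheated with tricaine. Watch that the first set really does move more. Four to five hours later, measure the trunks and divide each warm mean by its own unheated mean. You should get more than one for the awake fish and roughly one for the others.

I said "appears" because the evidence is narrow, and Hsf1 could still be involved. To test the explanation, paralyze the embryos some other way.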